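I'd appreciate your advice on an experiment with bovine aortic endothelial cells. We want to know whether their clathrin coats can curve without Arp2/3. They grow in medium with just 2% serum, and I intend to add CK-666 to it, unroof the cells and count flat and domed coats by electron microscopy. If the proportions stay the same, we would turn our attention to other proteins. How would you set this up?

I would change the medium first. Even at 2% serum, mammalian cells can hold on to a lot of branched actin under CK-666, and you might abandon Arp2/3 while it is still helping your coats bend.

Start with attached cells in DMEM plus 0.1% fetal bovine serum for roughly 18 hours. Switch to L-15 plus 0.1% serum and 200 µM CK-666 for 4 hours. Put your DMSO coverslips through the identical schedule, because starved controls develop somewhat larger flat lattices themselves.

Those conditions strip branched actin from most coats in PtK2, U2OS and HeLa cells. I can't promise the same for your endothelium, so watch for detachment and make the actin your first measurement. On platinum replicas from each group, record the percentage of coats that touch a branched network. Don't count unbranched filaments against the drug, as it leaves those in place.

If many treated coats still have branches beside them, keep Arp2/3 as a candidate. If few do and the coats curve as often as in the starved controls, move on to your other proteins.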